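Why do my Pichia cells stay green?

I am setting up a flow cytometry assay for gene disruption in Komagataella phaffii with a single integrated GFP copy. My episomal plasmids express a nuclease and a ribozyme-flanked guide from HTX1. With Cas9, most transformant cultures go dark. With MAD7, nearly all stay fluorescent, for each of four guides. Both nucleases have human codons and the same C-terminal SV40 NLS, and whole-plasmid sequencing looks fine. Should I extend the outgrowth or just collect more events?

The fraction of dark cells depends on the whole nuclease construct, and a localization signal that suits one nuclease need not suit another. In K. phaffii, SV40 works for Cas9 but usually leaves human-codon MAD7 barely effective. More events would only measure that low rate more precisely, and I would rebuild before trying longer outgrowth.

First, remove SV40 and put the NLS from K. phaffii Set7 in its place. Fuse it in frame to full-length MAD7 lacking its stop codon, then add a stop. Nobody should assume that stacking the two helps.

Second, and nearly as important, pin down the DNA sequence. "Human-optimized" describes many different genes, whose editing with Set7 ranges from modest to very high. Get the exact sequence of one proven with Set7, and tell the vendor to leave it untouched. If you cannot, test several side by side or take the developer's E. coli-optimized gene. Do not assume Pichia codons will be better, as they can fail completely with Set7.

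Third, use the developer's E. coli guide scaffold, although you should expect less gain from this.

Fourth, check the new plasmid with a GUT1 guide. Note the colony yield against empty vector, patch 40–70 random colonies onto glycerol, and sequence several poor growers. If few are edited, revisit the NLS and coding sequence along with the guide. If few colonies appear, suspect toxicity. Do this check because the evidence behind these choices is thin and may not carry over to other promoters or hosts.

Finally, retry your GFP guides and measure the fraction p of edited clones. Picking n clones finds at least one with probability 1 − (1 − p)^n, so five suffice for about 97% when p is one half. Keep testing several guides per target, and use Cas9 where licensing and sites permit, because it succeeds at more genes.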